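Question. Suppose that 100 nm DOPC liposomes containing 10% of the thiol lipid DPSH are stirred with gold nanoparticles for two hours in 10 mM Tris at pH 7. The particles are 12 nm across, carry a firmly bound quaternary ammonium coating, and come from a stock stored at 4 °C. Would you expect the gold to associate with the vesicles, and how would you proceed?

Model answer. Two charged surfaces must meet here in a medium that screens them poorly. This can defeat an attachment scheme, as it does when the phosphate of DPSH repels citrate-capped gold before the thiols can reach it. Such a barrier, however, requires both partners to have the same sign.

Quaternary ammonium groups make these particles permanently positive. The vesicles, at around −35 mV, will attract them, so I expect association, whether or not any Au–S bonds follow.

I would use the liposomes as they are and mix as planned. As with any conjugation, I would try several ratios, compare the products with bare vesicles and gold alone by light scattering, and keep the highest loading that stays dispersed.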